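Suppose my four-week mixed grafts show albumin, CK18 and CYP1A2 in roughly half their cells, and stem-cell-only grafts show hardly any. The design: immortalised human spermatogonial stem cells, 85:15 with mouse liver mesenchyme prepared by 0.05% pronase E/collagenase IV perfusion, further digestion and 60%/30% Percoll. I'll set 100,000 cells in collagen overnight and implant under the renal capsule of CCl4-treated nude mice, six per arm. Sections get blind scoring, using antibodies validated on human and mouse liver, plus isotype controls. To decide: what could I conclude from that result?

Let's write down what differs between the arms. The mixed grafts receive mesenchymal signals, but also 15,000 mouse liver cells, and our antibodies recognise both species. Any mouse hepatocytes carried over would score as positive, and neither the stem-cell-only arm nor the isotypes would correct for them.

Could they make up half the graft? Pronase preferentially destroys hepatocytes, and further digestion and Percoll separation deplete them again. If we allow a generous, rough 5% contamination, we implant 750 hepatocytes beside 85,000 immortalised human cells. They would need about a hundredfold advantage in growth or survival to draw level. CCl4 injury supplies regenerative signals, but adult hepatocytes generally expand poorly under the kidney capsule. Stellate cells and fibroblasts could expand, but should not display this marker set, and rare liver progenitors would need both extensive growth and maturation. Mouse cells therefore become a good explanation mainly if nearly all the human cells disappear, which would probably leave a tiny or largely fibrous remnant.

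We should also ask whether the staining means hepatocyte character. Better-vascularised mixed grafts might take up more host albumin, and CK18 occurs in many simple epithelia. Neither effect readily explains CYP1A2 in a similar share of cells, so the three together are much more persuasive than either of those alone.

Assuming substantial, cellular grafts, our best reading is that the liver mesenchymal preparation promotes a hepatocyte-like phenotype in the human cells, which the injured host alone does not. Carry-over might contribute some positives but is unlikely to supply half the graft. We should co-stain spare sections for a human-specific nuclear antigen to confirm origin directly and obtain a human conversion percentage. We could not yet claim mature, functioning hepatocytes, which would need evidence such as human albumin secretion and drug-metabolising activity.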